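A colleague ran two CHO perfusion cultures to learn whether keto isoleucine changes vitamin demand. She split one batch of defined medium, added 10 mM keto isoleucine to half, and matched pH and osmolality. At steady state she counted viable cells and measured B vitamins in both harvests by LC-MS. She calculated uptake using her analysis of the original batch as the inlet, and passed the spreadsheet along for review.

Most people would start with that shared inlet value, since both media came from one batch. However, keto isoleucine can deplete riboflavin before any cells are present, perhaps by more than half at this dose. Her spreadsheet would credit that loss to the cells. Thiamine is less worrying, because it forms adducts but its level barely moves.

The evidence for the size of the loss is thin, so she needs her own measurements. She should assay riboflavin in both finished media with a labeled internal standard, then repeat on cell-free portions held under her storage, feed and reactor conditions.

Uptake is then q = D × (Cin − Cout)/Xv, using each reactor's perfusion rate, measured inlet and outlet concentrations, and viable cell density. Any chemical loss inside the vessel must also be subtracted.

If the inlets differ beyond assay variability, the cultures also had unequal vitamin supplies. She should restore riboflavin, confirm the level and rerun before attributing anything to keto isoleucine. If the media match throughout use, they need no adjustment.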